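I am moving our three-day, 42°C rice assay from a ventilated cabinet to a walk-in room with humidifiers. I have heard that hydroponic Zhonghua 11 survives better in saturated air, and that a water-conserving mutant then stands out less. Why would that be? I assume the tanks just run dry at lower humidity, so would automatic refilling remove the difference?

Refilling will not remove it. Shoots dehydrate even with roots in replenished solution, and that water loss is known to contribute to death. Saturated air eases it, helping the parent and narrowing the mutant's lead. Why some lead remains is less certain, though faster heat shock protein induction is a possibility.

In the new room, run both genotypes at 65% and at saturation, logging leaf temperature and heating long enough to avoid near-total survival. Measure leaf relative water content through 36 hours, and credit water retention if wetter leaves accompany the humidity-dependent advantage.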